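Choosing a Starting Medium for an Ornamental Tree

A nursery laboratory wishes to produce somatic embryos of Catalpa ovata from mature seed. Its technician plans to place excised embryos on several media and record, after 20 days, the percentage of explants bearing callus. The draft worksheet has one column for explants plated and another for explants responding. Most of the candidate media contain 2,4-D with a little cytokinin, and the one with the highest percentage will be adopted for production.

A total callus count can favor a medium whose tissue has no future. The related C. bungei illustrates the danger. Its mature embryos form callus on 2,4-D with little cytokinin, but that callus is typically brown and dies on transfer. On MS with 1.5–2.0 mg/L benzyladenine (BA) and 0.2 mg/L naphthaleneacetic acid (NAA), over half can form green callus. Although workers customarily select yellow, friable tissue, it is this green, compact material that later yields embryogenic tissue, after subculture on DKW medium and a return to MS salts.

The technician should therefore include MS with 0.2 mg/L NAA and 1.0, 1.5 or 2.0 mg/L BA, allowing three replicates of about 27 explants each. Green, yellow and brown callus each need their own column, with counts divided by explants plated. Where green rates are close, the medium with less browning is preferable. Surviving tissue must then be followed through the later transfers.

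Evidence is limited even in C. bungei, and 2,4-D serves many other species well. A 2,4-D treatment should remain, with embryo production deciding the final choice.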